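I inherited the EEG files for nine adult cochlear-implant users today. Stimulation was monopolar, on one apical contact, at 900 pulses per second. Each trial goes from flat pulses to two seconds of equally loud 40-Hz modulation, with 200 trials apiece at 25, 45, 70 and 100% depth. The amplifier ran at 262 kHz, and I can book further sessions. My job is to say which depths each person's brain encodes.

The usual route would be to measure the cortical change response at the transition and fit its growth with depth. But that response mostly drops out below full depth while the envelope is still being encoded. I would be fitting noise and getting inflated thresholds, or none. The same trials should hold a 40-Hz steady-state response, which requires envelope locking and often survives at shallower depths, so I will use that.

My main danger is the implant's own 40-Hz artifact. The sampling should be fast enough for each pulse's artifact to end before the next, which I will check. I will use the mastoid opposite the implant, referenced to Cz, and interpolate linearly from 100 µs before each pulse onset to 900 µs after, ahead of any filtering.

Significance cannot tell me whether that worked. I need everyone back for about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regressing unwrapped phase lag in degrees on frequency gives latency in seconds as slope/360. I want 30–50 ms, since artifact sits near zero. Phase should also agree across depths without sticking at 0° or 180°. Anyone still contaminated goes down as unmeasurable.

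For each depth, I will cut out the two-second modulated segments, each holding 80 whole cycles, drop the 5% with the largest peak-to-peak amplitudes, and take the complex 40-Hz Fourier coefficients. With m and S as the mean and covariance of their real and imaginary parts across N segments, T² = N·mᵀS⁻¹m. A response counts if F = (N−2)T²/[2(N−1)], on 2 and N−2 degrees of freedom, gives p < 0.05. Random halves should agree.

I will report the shallowest significant depth as an upper bound, with noise as SD/√N, and flag failures at deeper modulations. Amplitude grows too little to extrapolate, and absence does not prove absent encoding. Support for this approach is narrow, so any claim about perception would need behavioral testing.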